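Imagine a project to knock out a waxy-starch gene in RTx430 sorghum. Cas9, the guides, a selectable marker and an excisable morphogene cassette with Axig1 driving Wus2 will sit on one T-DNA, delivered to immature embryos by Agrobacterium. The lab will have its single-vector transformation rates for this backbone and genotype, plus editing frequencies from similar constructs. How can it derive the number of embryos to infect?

Each edited event requires delivery, regeneration and editing. Single-vector rates can mislead when morphogenes come from a separate culture, because cells receiving only the trait must then regenerate too. Here everything travels on one T-DNA, so the cells receiving Cas9 also receive the morphogenes, just as in the lab's records.

Expected edited events therefore equal embryos multiplied by independent events per embryo multiplied by the fraction edited. Divide the target number by those two rates, allowing for batch variation. No helper comparison is needed, so proceed with this backbone and confirm edits and excision as usual.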